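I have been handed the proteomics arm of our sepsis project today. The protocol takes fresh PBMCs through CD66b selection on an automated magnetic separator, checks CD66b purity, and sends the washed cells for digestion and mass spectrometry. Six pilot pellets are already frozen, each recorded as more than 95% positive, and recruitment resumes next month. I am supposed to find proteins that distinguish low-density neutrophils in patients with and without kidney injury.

I need to know what is in each tube before I lyse it. The separator collects anything carrying enough beads. In sepsis, that can mean CD66b-low CD14⁺CD15⁻ monocytic cells together with CD66b-high granulocytic cells, and our purity check would accept both. If kidney injury comes with more of the former, I could publish monocyte proteins as neutrophil changes.

So CD14 has to go into the routine stain. I will take aliquots before and after every run for viability, CD66b, CD14, CD15, CD11b, CD33 and HLA-DR. I will keep the scatter gate wide enough for monocytes, select live singlets, and look at CD66b against CD14. Fluorescence-minus-one tubes will set positivity, while the observed clusters will set the dim/bright split. I will log both shares per patient, using CD15 only as corroboration because its separation can be poor in sepsis.

Could I just assume a small, constant admixture? I cannot, because the evidence is sparse and may not transfer to our separator. I should also image some double-positive events in case they are cell aggregates.

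Our question is specifically about neutrophils, so new samples need sorting for CD66b-high CD14⁻ cells. If the sorter is unavailable, I will adopt CD14 depletion ahead of selection and verify the final composition. Both patient groups must go through the same route.

The six pellets are beyond cytometry now. I can look for monocyte-associated proteins as a warning, but that will not recover cell percentages. I will analyze them separately as CD66b⁺ cells enriched from PBMCs that may contain both lineages.

Finally, these populations may resemble granulocytic and, with low HLA-DR, monocytic myeloid-derived suppressor cells. We are not testing T-cell suppression, so I will claim only the phenotype.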